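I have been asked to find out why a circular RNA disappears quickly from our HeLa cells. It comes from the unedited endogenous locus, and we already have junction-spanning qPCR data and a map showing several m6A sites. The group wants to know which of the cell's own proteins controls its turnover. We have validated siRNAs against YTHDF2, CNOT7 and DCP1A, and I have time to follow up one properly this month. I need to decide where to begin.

I will knock down YTHDF2 first, because it recognizes m6A and has an established role in the decay of methylated circles. CNOT7 and DCP1A would lead my list if I were tethering a protein to silence an engineered circle, where they repress strongly despite the missing ends. But nothing is tethered to this native RNA, and activity under forced recruitment does not establish natural regulation. I will confirm depletion, then compare the circle's half-life against a nontargeting siRNA using metabolic labeling and junction qPCR. Slower decay, reversed by restoring YTHDF2, would support its involvement.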